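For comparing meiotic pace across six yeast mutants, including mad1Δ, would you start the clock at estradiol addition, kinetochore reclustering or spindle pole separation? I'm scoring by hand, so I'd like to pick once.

I'd use kinetochore reclustering, which marks prophase exit, and also note when the cluster splits in two at metaphase I. Cells lacking Mad1 or Mad2 tend to be slow to reach that split and then quick through metaphase, so report both intervals alongside the total. A later zero may miss the delay, and a total alone mixes opposing effects. Reclustering can be gradual, and your mutants may alter kinetochore assembly or microtubule capture, so fix one rule, such as the first frame with a single Mtw1 cluster that persists in the next.

Spindle pole separation is sharper and easier to score by hand, and it is enough if you only care about metaphase length. Take the first frame with two resolved poles that stay apart in the next frame, and check the z stack, since projections can hide the split. This works best with a pole marker such as Spc42-mCherry, although tagged tubulin will do if you score the first bipolar spindle. Don't treat pole separation and kinetochore splitting as interchangeable, because splitting also depends on attachment.

Estradiol addition, assuming you're using inducible NDT80, includes a long and variable lag while Ndt80 accumulates and cells leave prophase. That scatter can bury a difference of ten or fifteen minutes. It is the better zero if you expect your mutants to affect prophase exit itself, or if any fail to recluster. Write down the addition time anyway, and you can recover that comparison without rescoring.

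On the same pass, record anaphase I and anaphase II onset as raw frame numbers, using the same definitions in every strain. For anaphase I, use abrupt loss of bulk Rec8-GFP, or failing that, the start of sustained spindle elongation, checked against Rec8 in a companion strain. Cdc14 release often precedes kinetochore splitting in mad1Δ, so it can call anaphase I too early. Elongation or Cdc14 will do for anaphase II.

Image every five minutes or less if the cells tolerate it, because metaphase I may be short in mad1Δ. About 50 cells per strain in each of three independent runs is a sensible target, with wild type in every run and the filenames blinded. Keep cells that never divide in the tally, and before committing, try your rules on ten wild-type and ten mad1Δ cells.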